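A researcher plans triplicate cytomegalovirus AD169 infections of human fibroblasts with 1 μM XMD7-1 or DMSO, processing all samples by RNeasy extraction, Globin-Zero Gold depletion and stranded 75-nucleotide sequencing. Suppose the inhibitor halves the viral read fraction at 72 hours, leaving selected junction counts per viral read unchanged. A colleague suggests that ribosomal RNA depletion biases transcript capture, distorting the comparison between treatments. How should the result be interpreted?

Globin-Zero Gold uses hybridisation probes to remove ribosomal and globin RNAs, leaving most other transcripts for sequencing. Any unintended loss depends mainly on a transcript's sequence, so it should be similar in treated and control samples and largely cancel in the comparison. To create a twofold difference, depletion would have to perform consistently differently in the treated replicates. Identical processing gives no reason to expect that, and the residual ribosomal read counts will show how well it worked. The colleague's concern therefore does not alter the interpretation.

XMD7-1 roughly halves the abundance of viral RNA relative to total sequenced RNA at 72 hours. The selected junctions fall in proportion to viral reads overall, so there is no evidence that their splicing is specifically impaired. The result fits a general reduction in viral transcript accumulation, although it does not distinguish reduced transcription from fewer viral genomes or slower progress through infection. The splicing conclusion applies to the junctions examined at this time point.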